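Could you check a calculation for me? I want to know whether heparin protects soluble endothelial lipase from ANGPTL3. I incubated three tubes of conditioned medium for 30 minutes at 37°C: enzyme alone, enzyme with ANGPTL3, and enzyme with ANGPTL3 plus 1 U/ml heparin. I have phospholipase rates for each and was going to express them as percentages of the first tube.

Repeat the experiment with a fourth tube containing enzyme and heparin, warmed for the same 30 minutes. This dose can accelerate the lipase's own decay, leaving about 40% less activity than in your first tube, so complete protection could look like continuing inhibition.

Calculate inhibition in heparin as 1 − (tube 3 / tube 4), and compare it with 1 − (tube 2 / tube 1). If ANGPTL3 lowers tube 2 while tubes 3 and 4 agree, protection is complete. Evidence for the faster decay is limited, so check it by comparing tubes 4 and 1.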